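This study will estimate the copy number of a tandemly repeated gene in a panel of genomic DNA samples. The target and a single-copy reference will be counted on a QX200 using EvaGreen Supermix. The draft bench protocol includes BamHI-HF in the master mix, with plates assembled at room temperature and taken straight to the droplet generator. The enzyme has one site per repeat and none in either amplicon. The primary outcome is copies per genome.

Ratios will be interpreted only after digestion has been demonstrated in the supermix. BamHI-HF may barely cut there at room temperature. An intact array enters one droplet and counts once, so the draft protocol risks underestimating copy number by an unknown amount.

Before running the panel, we will incubate 22 µL reactions (1× supermix, 5.5 U enzyme, about 140 ng DNA) for 15 minutes at either room temperature or 37 °C. An agarose gel will compare them with untreated DNA and DNA digested in the supplied enzyme buffer. A condition passes if its smear resembles the latter control. We expect to adopt 15 minutes at 37 °C ahead of partitioning, but that expectation rests on narrow evidence. If both conditions fail, samples will be digested separately and diluted into the mix.

Two further criteria apply. Warmed blanks must show no increase in positive droplets. Copy number must also agree with a predigested aliquot of the same sample, since a smear cannot establish that every repeat was released. Only runs using the accepted condition will enter the analysis.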